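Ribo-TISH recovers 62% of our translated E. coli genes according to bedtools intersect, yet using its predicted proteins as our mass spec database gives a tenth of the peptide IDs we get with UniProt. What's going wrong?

Most likely Ribo-TISH is calling short fragments inside your genes. By default, bedtools counts a single shared base as a hit and ignores frame, whereas a peptide ID needs the whole peptide in your database. Ribo-TISH relies on triplet periodicity, which is often weak in bacterial data.

Rerun the intersect with -u -s -f 0.7 -r, so that gene and call must each cover 70% of the other, and compare with -f 0.01 and -f 0.9. Matching stop codons won't expose the problem, since even a tiny in-frame fragment shares its gene's stop.

Then compare your predicted proteins with UniProt using blastp, starting with abundant ones such as EF-Tu and GroEL:

1. If the 62% collapses and the entries are short or match only part of each protein, the calls are the problem. Try Ribo-TISH with --longest and alternative starts enabled, and check the P-site offsets. If that fails, switch to DeepRibo or REPARATION.
2. If the coordinates span whole genes but the proteins don't match, your translation step is wrong. Check for internal stops, zero-based BED starts and -s in bedtools getfasta, and use genetic code 11.
3. If the proteins match at full length, check that FASTA headers are unique and parsed correctly, and that decoy and FDR settings match between searches.

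For the next search, I'd use UniProt plus contaminants and append only the novel predictions. Estimate FDR separately for novel peptides, because a global 1% understates their error rate.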